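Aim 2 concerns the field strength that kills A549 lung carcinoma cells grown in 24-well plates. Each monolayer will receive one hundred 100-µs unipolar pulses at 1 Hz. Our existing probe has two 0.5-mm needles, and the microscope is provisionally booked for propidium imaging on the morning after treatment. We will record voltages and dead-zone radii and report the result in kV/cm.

Two changes will precede analysis. We will fit a 1.2-mm cathode, since these pulses can cover a thin one with bubbles that distort the field unpredictably. We will also move staining to three hours, since overnight cell loss and regrowth can contract the lesion and exaggerate the threshold.

The reported value will be the applied voltage multiplied by the simulated field per volt at the lesion edge beside the 0.5-mm anode. Evidence across labs is inconsistent, so the operator must confirm that gas is absent and compare staining times through 24 hours.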